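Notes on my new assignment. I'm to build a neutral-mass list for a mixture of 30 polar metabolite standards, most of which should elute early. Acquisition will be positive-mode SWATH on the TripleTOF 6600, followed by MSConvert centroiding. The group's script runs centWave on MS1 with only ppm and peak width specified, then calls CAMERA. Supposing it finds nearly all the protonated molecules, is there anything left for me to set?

Only ppm and peak width are specified, so the script inherits `prefilter = c(3, 100)`. On these data, that keeps most [M+H]+ ions but strips out most adducts and fragments. My peak list would look healthy while CAMERA left half or more of the compounds without a mass. I'll set `prefilter = c(0, 0)`, which matters most, and lower the `groupCorr` cutoff so related ions stay together, though its best value is still uncertain. I'll judge success by whether my standards keep their companion ions and come out with correct masses.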